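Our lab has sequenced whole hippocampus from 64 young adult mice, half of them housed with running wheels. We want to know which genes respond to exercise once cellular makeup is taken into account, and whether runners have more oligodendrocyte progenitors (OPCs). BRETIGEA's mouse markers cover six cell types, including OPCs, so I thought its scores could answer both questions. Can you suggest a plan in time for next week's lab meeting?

A quick analysis could announce that running changes OPC abundance when the score merely reflects which genes were picked. Scores appear whether or not the markers share a signal. In elderly human cortex, BRETIGEA's OPC markers hardly covary, so only the other five types are normally kept. Young mouse hippocampus may behave differently and needs its own assessment.

For every type, correlate the top 100 markers pairwise across your mice and note the median Pearson coefficient. Loosely, values near 0.1 are a warning and values from 0.4 up are encouraging. Then generate 100 sets of estimates, each from a random 50 of the top 500 markers, using 25 of 250 for OPCs. Correlate these sets with each other.

Reject types whose markers are incoherent and whose estimates wander. Add SVD scores for the remainder to a model of exercise, batch, RIN and, if they vary, age and sex, using expression not already adjusted for covariates. If OPCs fail, answer your abundance question by staining and counting them.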